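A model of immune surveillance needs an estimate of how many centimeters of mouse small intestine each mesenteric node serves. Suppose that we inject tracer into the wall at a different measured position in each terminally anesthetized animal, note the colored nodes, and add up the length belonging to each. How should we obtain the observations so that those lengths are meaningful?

Choose AMI black Chinese calligraphy ink as the tracer. A node colors when tracer enters its territory and drains, so sideways spread inflates territories and failed drainage erases them. The tracer must therefore stay local and still drain. In mouse gut, Evans and Chicago blue fail the first condition, Pelikan India ink fails the second, and AMI meets both, on qualitative evidence from one product each. Inject 10 µl subserosally per position, record the one or two black nodes at 1 minute, and calculate each node's length from the positions that mark it.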